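Anyone pelleting yeast stress granules might assume that a protein missing from the pellet was never recruited. After mild heat, however, a protein can form visible foci and still be missing, probably because it detaches during lysis while the standard markers hold.

Nuclear isolation misleads similarly. The loosely bound gene regulator YAP1 escapes during lysis and washing, and so appears mostly soluble, although histones remain in place. In each case, durable controls hide the loss of something fragile.

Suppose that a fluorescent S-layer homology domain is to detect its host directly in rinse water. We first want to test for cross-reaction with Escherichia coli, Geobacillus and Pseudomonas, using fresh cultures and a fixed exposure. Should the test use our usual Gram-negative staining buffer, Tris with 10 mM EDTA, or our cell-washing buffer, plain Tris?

One choice disturbs the specimen before measurement, so weakly held targets may disappear. EDTA acts as the lysis step, lipopolysaccharide and S-layers as the escaping proteins, and the host's anchored ligand as the histones. Cross-reaction would be underestimated, and an unselective probe might be approved.

Use plain Tris. No stabilisation is needed, because these cells needn't be opened. Untreated E. coli and Geobacillus can bind such a domain yet go dark in EDTA, probably through loss of surface ligands. Test every species untreated, even those lacking the usual ligand, with about 0.16 µM probe for an hour at 37°C. Run EDTA only on a paired portion, and count labelling of intact untreated cells as cross-reaction.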